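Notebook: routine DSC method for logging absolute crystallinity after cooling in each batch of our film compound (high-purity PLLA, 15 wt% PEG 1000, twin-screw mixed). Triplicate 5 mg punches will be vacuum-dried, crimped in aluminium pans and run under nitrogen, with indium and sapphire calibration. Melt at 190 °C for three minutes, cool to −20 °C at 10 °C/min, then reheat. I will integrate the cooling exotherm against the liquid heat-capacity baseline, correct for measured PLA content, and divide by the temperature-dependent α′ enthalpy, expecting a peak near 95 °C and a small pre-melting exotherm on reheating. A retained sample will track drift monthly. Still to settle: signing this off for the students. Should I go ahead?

Absolute crystallinity requires both a sound heat measurement and the right reference enthalpy. The measurement looks well controlled. Drying, nitrogen and a short hold at 190 °C limit degradation while largely erasing melt memory. PEG could crystallize during cooling, but PEG 1000 would do so near or below room temperature, well clear of the PLLA peak. Correcting for measured PLA content handles dilution, and using the cooling exotherm avoids counting crystals formed on reheating. The liquid baseline is also appropriate when paired consistently with a temperature-dependent enthalpy.

The less secure step is assigning the crystals to α′. In neat PLLA, crystallization below roughly 100 °C gives mainly that disordered form, while ordered α dominates above roughly 120 °C. Those boundaries depend on chain mobility, however. Adding 15 wt% PEG lowers the glass transition substantially and helps chains pack properly at lower temperatures. A peak near 95 °C could therefore represent largely α, or a mixture.

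A small pre-melting exotherm would not settle the matter. It is compatible with conversion of α′ to α, but could arise from a minority of α′ or from recrystallization of thin, imperfect α crystals.

The distinction matters because the α enthalpy is roughly a quarter to a third larger at the same temperature. Dividing heat released by α crystals by the α′ value would overstate crystallinity by that proportion, so a true 40% might be logged as roughly 50%. Calibration and the retained sample would not reveal this consistent bias.

Sign-off should wait for one check: wide-angle X-ray diffraction on compound cooled through this exact programme, without reheating, using peak positions and the additional α reflections to identify the form. The divisor should follow that result, with a bounded range reported for a mixture. The risk that pure α′ is the wrong assumption is substantial, though the stated facts cannot establish it.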